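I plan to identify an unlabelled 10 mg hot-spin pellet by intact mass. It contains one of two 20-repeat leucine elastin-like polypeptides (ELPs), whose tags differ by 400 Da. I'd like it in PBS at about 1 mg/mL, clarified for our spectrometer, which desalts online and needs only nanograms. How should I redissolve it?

Salt would be the usual worry, but online desalting handles that.

Clarifying does discard part of your sample, which misleads when the answer depends on what was removed, as when heart attack statistics omit deaths before admission. Short, hydrophobic ELPs can stay aggregated well below their assembly temperature even when longer ones redissolve, so yours may lose material in the spin. Labs disagree on this, and any future yield measurement should include a check of the pellet.

Today, though, you are asking which of two molecules is present. Losing some copies cannot change the mass of the rest, and you have a vast excess. Mix gently in ice-cold PBS, spin cold, inject the supernatant and match its mass to your two candidates.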